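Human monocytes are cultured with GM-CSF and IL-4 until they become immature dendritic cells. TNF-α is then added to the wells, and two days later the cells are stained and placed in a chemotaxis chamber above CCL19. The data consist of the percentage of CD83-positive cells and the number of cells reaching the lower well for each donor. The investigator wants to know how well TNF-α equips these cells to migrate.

Work backward from the count. Cells reach the lower well by wandering or by following CCL19. Following it requires CCR7, which the cells acquire during maturation in response to everything in their medium. TNF-α raises CCR7, but the IL-4 left from differentiation opposes that rise. Adding TNF-α to the old medium therefore measures the balance of two signals, and can cost half or more of the surface CCR7.

It follows that IL-4 must go. Suppression starts within hours, so it must go before TNF-α arrives. Dilution is unlikely to be enough: halving 25 ng/mL leaves 12.5 ng/mL, and even 1 ng/mL inhibits. This leads to the following procedure.

1. Collect the immature cells, including floating ones, centrifuge them and discard the supernatant.
2. Wash two or three times in a large volume of cytokine-free RPMI. This is the step that matters most.
3. Culture for 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Add neither IL-4 nor IL-13, which also suppresses CCR7.
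4. Confirm identity with CD1a and DC-SIGN. Stain CCR7 and CD25 with CD83, since IL-4 favors CD83-positive cells lacking the other two.
5. Allow five hours of migration through 8 µm pores toward 500–1000 ng/mL CCL19 in RPMI with 1% human albumin.
6. Remove the wandering component separately for each condition, because IL-4 can increase it: specific migration (%) = 100 × (cells migrating to CCL19 − cells migrating to medium) / cells loaded.

The evidence comes from one laboratory's serum-containing cultures, and donors differ. At first, mature each donor's cells both with and without IL-4, beside an immature control. The argument is specific to TNF-α: IL-4 barely affects CCR7 under LPS or CD40L, and withdrawal is untested in PGE₂ cocktails.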